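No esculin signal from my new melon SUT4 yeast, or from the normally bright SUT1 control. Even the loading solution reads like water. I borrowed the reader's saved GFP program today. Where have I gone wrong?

The GFP program is almost certainly the problem. It excites at around 485 nm, where esculin absorbs essentially nothing, so even the loading solution looks like water. Make a copy of the program and set excitation to about 367 nm and emission to about 454 nm. On a filter instrument, a DAPI or umbelliferone set near 360/460 works well. Check that the dichroic mirror changes too, and read from the top in a black plate.

Before using any more cells, read buffer alongside the loading solution and its tenfold and hundredfold dilutions. Esculin should be far above the blank, although the undiluted solution may saturate the detector. Then set the gain so your SUT1 wells sit at roughly 70 to 80% of full scale, and keep it fixed across the plate.

If the solution still reads blank, hold it under a 365 nm UV lamp. A blue glow points back to the reader, so check the filters, selected wells and read height, and whether its light source covers UV. No glow suggests a problem with the solution. Esculin is dimmer in acid, so check a drop in pH 8 buffer, and remake it at 1 mM if that is dark too. If the reader can't excite in the UV, a microscope with a DAPI filter will show uptake.

Today's plate is worth rereading if you still have it. If the cells have sat for hours, treat that as a rough check and repeat with an hour's loading at pH 4 and 30 °C, followed by three washes, with empty vector alongside.

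This run tells you nothing about the melon protein yet. If SUT1 lights up and SUT4 stays dark, try 8 mM esculin at pH 5, since 1 mM can leave a low-affinity transporter at background. That doesn't work for every SUT4, so check against vector at 8 mM and confirm that 20 mM sucrose lowers any signal. Bear in mind too that SUT4 proteins often go to the vacuolar membrane, and some transport esculin poorly or not at all. Test labelled sucrose uptake or growth of SUSY7 yeast on sucrose before calling it inactive.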